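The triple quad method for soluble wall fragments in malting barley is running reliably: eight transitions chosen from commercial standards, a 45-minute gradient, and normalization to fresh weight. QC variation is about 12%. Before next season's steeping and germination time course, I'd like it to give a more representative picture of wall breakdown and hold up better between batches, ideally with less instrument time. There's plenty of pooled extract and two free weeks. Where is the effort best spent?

I'd spend most of the time checking what your eight transitions miss, because commercial standards cover only some of the fragments that barley releases.

1. Use the first week to survey pooled extract, ideally from early and late germination, with full scans and precursor or product ion scans. Look especially for substituted and feruloylated arabinoxylan fragments and mixed-linkage glucan oligosaccharides. Xylanase and lichenase digests of barley walls make useful references. Also look in negative mode for oxidized forms 16 Da above each expected [M−H]⁻ ion. Barley may not accumulate them, but your transitions would miss them. A cross-ring loss of 136 Da instead of 120 places the extra oxygen on a reducing-end hexose. Add transitions for abundant or changing peaks, reporting relative responses where you lack standards.

2. Next, spend about three days shortening the gradient. Aim for 20 to 25 minutes with scheduled transitions, trimming empty stretches while preserving isomer separation and re-equilibration. Check ion suppression with a dilution series.

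3. Use the remaining days to test reproducibility. Freeze single-use pooled QC aliquots for the whole season, inject one every eight to ten samples for drift and batch correction, and randomize run order. Add an internal standard at extraction, ideally a labeled oligosaccharide.

4. Replace fresh weight with a per-grain basis, recording dry weight too. Grain moisture rises from roughly 12% to 45% during steeping, which alone distorts your time course. Count, freeze-dry and weigh the grains before milling.

If time runs short, sacrifice the faster gradient. Your 12% QC variation is already serviceable.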